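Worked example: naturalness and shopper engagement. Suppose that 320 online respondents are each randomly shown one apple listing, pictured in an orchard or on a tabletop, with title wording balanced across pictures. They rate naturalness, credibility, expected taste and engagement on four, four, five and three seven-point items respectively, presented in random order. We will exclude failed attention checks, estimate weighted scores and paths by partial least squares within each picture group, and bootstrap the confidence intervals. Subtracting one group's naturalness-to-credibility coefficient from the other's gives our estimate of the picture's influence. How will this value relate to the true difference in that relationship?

The value should estimate the true difference reasonably well on average, probably a little shrunk towards zero, but any single sample can miss it by a good deal.

Random assignment makes the two groups comparable, and title wording is balanced, so a systematic difference between the coefficients can be attributed to the pictures. The shrinkage arises because partial least squares builds scores from weighted items, and those scores retain some measurement error. If both scales have a reliability of about 0.85, each path comes out at roughly 85% of its true size. True paths of 0.5 and 0.3 would appear as about 0.43 and 0.26, turning a gap of 0.20 into 0.17.

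Because the weights are estimated separately, we might wonder whether the two groups' scores measure different things. For that to matter, the picture would have to change substantially how the items behave. Here, people from one population answer identical questions about the same kind of product. When four items correlate well, even noticeably different positive weights give almost the same score, typically correlating at roughly 0.98 or better. Modest differences in reliability also do little. With a true path of 0.5 in both groups, reliabilities of 0.85 in one and 0.80 in the other create a false gap of only 0.025. Creating a gap of 0.1 would require both scales to fall to about 0.65 in one group alone, which is unlikely and would be obvious in the routine loadings and reliability output.

Sampling error is much larger. With about 160 respondents per picture, each coefficient has a standard error of roughly 0.07, and their difference about 0.10. We therefore report the subtraction as a slightly conservative estimate of the picture's influence, with a bootstrap interval for the difference itself, which will extend roughly 0.2 on either side.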